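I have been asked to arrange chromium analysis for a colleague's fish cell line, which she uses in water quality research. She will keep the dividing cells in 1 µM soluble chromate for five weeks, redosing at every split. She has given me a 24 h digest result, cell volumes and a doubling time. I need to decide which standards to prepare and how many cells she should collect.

Ordinarily I would project the first day's uptake forward until division balances it, but that assumes uptake per cell stays constant. In passaged human A549 cells, chromium can instead settle around a third of the 24 h level, despite fresh doses and reduced growth. If her cells behave similarly, my projection would have me requesting too few cells and setting the standards too high.

That ratio is thinly supported, and I cannot assume it applies to fish cells. I will ask for a two-week pilot with weekly samples, keeping harvest density, medium volume and time since dosing constant. If the readings are still moving, we will extend it.

For each sample I will divide chromium amount by cell count times mean cell volume, then subtract untreated background. My provisional standards should reach from below a tenth of her first reading to several times above it.

Once I have a plateau, I can centre the standards on its digest equivalent. The cell number I need is then the desired chromium amount per digest / (plateau concentration × mean cell volume).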